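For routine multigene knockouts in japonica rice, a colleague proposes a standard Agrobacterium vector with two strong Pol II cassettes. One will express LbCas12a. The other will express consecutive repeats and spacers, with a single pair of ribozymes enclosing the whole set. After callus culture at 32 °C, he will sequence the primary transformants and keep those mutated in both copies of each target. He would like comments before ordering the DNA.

I would change the second cassette so that every crRNA has its own hammerhead and HDV ribozymes. Enclosing only the whole array can leave editing poor, even with that strong dedicated promoter. With individually enclosed guides, LbCas12a achieves almost complete biallelic editing across four targets.

Because findings are mixed across labs, he should order both versions with matching spacers and transform them in parallel. He should then sequence 30–60 independent lines per version and compare how often all targets are biallelic. The larger cassette should become the standard if clearly superior, while an equal or better array should stay.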